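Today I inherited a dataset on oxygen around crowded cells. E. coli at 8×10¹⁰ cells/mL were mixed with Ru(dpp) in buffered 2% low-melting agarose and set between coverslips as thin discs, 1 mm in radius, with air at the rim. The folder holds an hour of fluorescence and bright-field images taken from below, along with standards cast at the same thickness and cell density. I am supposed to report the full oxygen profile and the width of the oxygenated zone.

I expect an anoxic centre, since oxygen penetrates roughly 300 µm at this density. Can I trust the intensity there? In liquid I could not. Swimmers deprived of oxygen stop and fall onto the lower glass, where they dim the dye and create apparent oxygen. Uniform standards miss that layer, so I would have to locate the core in each bright-field frame and exclude it.

These cells, however, are set in agarose. They stay at the same height whether or not they have oxygen, so no layer develops. The cast standards share their distribution and should scatter light in the same way. I will therefore convert the entire disc as usual.

I will subtract the background, average in rings and divide by the air-saturated signal to obtain F. Then c/c_sat = (F₀/F − 1)/(F₀ − 1), with F₀ the same ratio for the anoxic standard. If the standards depart from linear quenching, I will use their empirical curve. The width I report will be the distance from the rim to where oxygen becomes indistinguishable from zero.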